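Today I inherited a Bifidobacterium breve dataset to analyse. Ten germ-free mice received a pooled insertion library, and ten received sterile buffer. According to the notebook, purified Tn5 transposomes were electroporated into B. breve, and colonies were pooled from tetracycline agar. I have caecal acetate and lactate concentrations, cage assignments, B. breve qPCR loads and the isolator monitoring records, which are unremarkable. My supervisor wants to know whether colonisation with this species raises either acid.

A mutant pool in germ-free mice makes me ask how the transposon was delivered. When it arrives by mating, live E. coli donor can get through antibiotic plates lacking diaminopimelic acid and end up in the animals. A qPCR for the intended species would overlook it, and E. coli makes both of my acids. In that situation I would look for donor in the dose and the mice before assigning any effect.

Here the notebook says that purified transposomes were electroporated. No live donor took part, so that route is closed and I have no reason to add donor plating or sequencing.

I will proceed with the ordinary analysis. I will confirm from the qPCR that the treated mice were colonised and the buffer group was negative, check that the concentrations fall within the calibration range, and express them per gram of contents. Then I will compare the groups, allowing for shared cages, and give each difference with its confidence interval. If either acid is higher, I will attribute that to colonisation with the B. breve library.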